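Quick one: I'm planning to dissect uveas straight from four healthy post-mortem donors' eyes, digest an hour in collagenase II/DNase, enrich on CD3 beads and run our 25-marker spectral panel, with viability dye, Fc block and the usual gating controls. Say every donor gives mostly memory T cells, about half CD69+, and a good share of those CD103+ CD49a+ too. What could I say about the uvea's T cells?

The uvea, especially the choroid, is very vascular, so your digest will include some T cells from trapped blood. To explain your result, though, blood would have to supply a large population of CD69+ cells that also carry CD103 and CD49a. That combination is rare in circulation, and blood would usually bring a substantial naive population too. Contamination is therefore more likely to swell your CD69-negative fraction and dilute the resident phenotype than to create it.

Handling also deserves a thought, because CD69 is an early activation marker and you have a post-mortem interval, a warm digest and CD3 beads. An hour's digestion followed by prompt, cold enrichment and staining gives little time for new surface expression. It might nudge the CD69 percentage, but it is very unlikely to make half the cells positive, and CD103 and CD49a generally take days to induce. Collagenase preparations can also trim sensitive epitopes such as CD4 and CD62L, which could affect finer subset assignments but would not generate triple-positive cells. Putting blood cells through the same protocol would show which of your markers suffer.

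You could say that the healthy uvea in these donors contains predominantly memory T cells, including a substantial population with a tissue-resident memory phenotype. The CD69+ CD103+ CD49a+ cells are your strongest evidence, while cells with CD69 alone are plausible but less certain residents, and the CD69-negative cells could be a mixture of intravascular and transiting cells. This supports the view that the uvea normally houses T cells despite the eye's immune privilege. Report the percentages as fractions of recovered T cells, and leave their duration of residence, antigen specificity and protective or pathogenic roles open, since the panel does not measure those.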